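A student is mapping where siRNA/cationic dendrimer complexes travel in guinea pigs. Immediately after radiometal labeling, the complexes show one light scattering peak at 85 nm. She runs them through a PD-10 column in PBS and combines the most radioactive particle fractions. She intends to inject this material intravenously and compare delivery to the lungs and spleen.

**What could distort her comparison?** The desalting step can generate micron-scale aggregates, which may catch in pulmonary capillaries and mimic delivery. Her size reading was taken too early to show them.

**How should she prepare the injection?** She should pass the combined fractions through sterile 0.22 µm PVDF and recheck size. About 80% should survive, although she must verify this for her dendrimer.

**How is the volume set?** She multiplies dose per kilogram by body mass, then divides by the concentration measured after filtration, which accounts for dilution and losses.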